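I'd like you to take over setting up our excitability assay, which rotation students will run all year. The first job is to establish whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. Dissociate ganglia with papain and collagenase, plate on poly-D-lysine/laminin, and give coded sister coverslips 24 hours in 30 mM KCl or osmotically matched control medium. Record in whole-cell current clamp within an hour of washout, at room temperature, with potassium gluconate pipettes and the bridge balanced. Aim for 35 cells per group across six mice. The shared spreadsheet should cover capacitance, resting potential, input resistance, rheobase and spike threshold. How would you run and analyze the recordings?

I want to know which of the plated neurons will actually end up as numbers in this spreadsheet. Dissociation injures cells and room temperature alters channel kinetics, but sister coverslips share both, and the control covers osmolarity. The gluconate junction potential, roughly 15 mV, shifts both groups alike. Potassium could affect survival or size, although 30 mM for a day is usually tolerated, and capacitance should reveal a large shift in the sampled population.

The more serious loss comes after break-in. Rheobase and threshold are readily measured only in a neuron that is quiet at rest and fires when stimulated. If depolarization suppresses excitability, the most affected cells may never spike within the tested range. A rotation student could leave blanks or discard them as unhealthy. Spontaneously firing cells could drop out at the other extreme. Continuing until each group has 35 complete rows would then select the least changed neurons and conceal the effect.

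But would a less excitable cell necessarily fail, or even need more current? That depends on the stimulus. A day of depolarization could plausibly reduce the available sodium current. A square step charges the membrane quickly enough to outrun much of the inactivation, so such a cell may still fire once at onset, with nearly normal rheobase and threshold. A slow ramp or a spike train requires channels to stay available, and should expose a smaller reserve. With first spikes to steps alone, every row could be complete and we could still wrongly report no change.

I would keep the planned measurements and add two protocols in every cell: one-second ramps increasing to a fixed 1 nA ceiling, and spike counts during one-second steps at one to four times step rheobase. Every patched cell gets a row, including silent and spontaneously active ones. Ramp rheobase and the fraction firing to ramps would be my main outcomes, accounting for mouse, with nonresponders censored at the ceiling.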